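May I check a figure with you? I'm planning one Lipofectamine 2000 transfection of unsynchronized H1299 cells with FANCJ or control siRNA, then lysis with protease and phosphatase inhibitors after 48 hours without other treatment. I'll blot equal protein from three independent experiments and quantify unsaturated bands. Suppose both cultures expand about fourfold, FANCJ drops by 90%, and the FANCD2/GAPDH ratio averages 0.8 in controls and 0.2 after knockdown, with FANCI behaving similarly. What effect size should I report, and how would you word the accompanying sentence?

I start with the arithmetic: 0.2 divided by 0.8 is 0.25, so the knockdown cells retain a quarter of the control FANCD2 signal. The raw difference of 0.6 depends on antibodies and exposure, so the relative change is the useful figure.

I wonder whether a shift in cell-cycle distribution could produce this, since FANCD2 tends to be more abundant in proliferating cells. To explain a fourfold fall, though, most of the cells would have to accumulate in a state with very little FANCD2. Both cultures expand about fourfold, meaning two doublings in 48 hours, which argues strongly against such an arrest. A modest or late shift could escape the growth measurement, but would be unlikely to remove three quarters of the protein. I wouldn't discount the result on that basis.

I also consider how far the wording can go. These blots measure steady-state abundance, so they cannot distinguish faster degradation from reduced synthesis. FANCD2 and FANCI are binding partners, making their joint decline coherent, although it doesn't independently establish siRNA specificity. A rescue or second siRNA would matter for a mechanistic claim, but neither is needed to report what this treatment did.

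I would report a 75% reduction, or 25% of control, with the spread calculated from the three paired knockdown/control ratios. My sentence would be: "In otherwise untreated, unsynchronized H1299 cells, FANCJ siRNA reduced FANCJ protein by 90% and steady-state FANCD2 by approximately 75% relative to control siRNA at 48 hours (mean FANCD2/GAPDH, 0.2 versus 0.8; three independent experiments), with a similar decrease in FANCI and comparable, approximately fourfold expansion of both cultures."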